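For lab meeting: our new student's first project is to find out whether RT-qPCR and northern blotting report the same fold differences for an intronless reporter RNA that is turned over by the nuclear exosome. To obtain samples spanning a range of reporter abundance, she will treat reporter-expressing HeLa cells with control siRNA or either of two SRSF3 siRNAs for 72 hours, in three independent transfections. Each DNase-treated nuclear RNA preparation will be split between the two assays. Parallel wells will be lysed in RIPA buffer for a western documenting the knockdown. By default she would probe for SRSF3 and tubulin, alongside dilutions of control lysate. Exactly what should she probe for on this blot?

I should start from what this blot has to support. Her question is whether two assays give the same fold differences on the same RNA. The SRSF3 knockdown is just a way of producing samples with different amounts of reporter, and the western records that the treatment worked.

It is tempting to add exosome subunits or adaptors such as EXOSC3, MTR4 or ZCCHC8, since depleting a splicing factor for 72 hours could alter the decay machinery indirectly. That would matter if she were claiming that SRSF3 directly targets the reporter for degradation. Here each preparation is split between the assays, so both see the same RNA whatever caused its abundance to change. The same reasoning disposes of off-target effects and compensation by other SR proteins. Knockdown might change the reporter's length or the amount of decay intermediates, making the assays disagree, but that would be a finding of her comparison, and the northern would be more informative about it than another antibody. Likewise, the RNA measurements themselves will show whether the range of abundance is wide enough.

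Is tubulin a suitable control when the RNA is nuclear? The protein comes from parallel wells lysed in RIPA, which is a whole-cell extract and ordinarily recovers SRSF3 well enough to document depletion. Fractionation markers on that lysate would say nothing about the purity of her nuclear RNA. Tubulin, at about 50 kDa, is well separated from SRSF3 at about 20 kDa. The control dilutions will expose saturation of either signal and let her estimate the remaining protein, and a modest error in that estimate never enters the comparison between assays.

I see no risk to her conclusion that an additional antibody would reduce. She should probe for SRSF3 and tubulin, alongside the dilutions of control lysate, as planned.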